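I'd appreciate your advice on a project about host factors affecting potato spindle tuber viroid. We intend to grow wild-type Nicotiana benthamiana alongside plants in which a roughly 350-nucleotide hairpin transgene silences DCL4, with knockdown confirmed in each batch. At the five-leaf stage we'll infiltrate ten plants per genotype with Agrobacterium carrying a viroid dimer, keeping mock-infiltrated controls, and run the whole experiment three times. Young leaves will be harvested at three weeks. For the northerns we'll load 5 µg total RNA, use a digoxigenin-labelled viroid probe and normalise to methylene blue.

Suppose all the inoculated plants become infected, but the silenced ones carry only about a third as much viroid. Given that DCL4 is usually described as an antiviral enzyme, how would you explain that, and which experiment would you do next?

Let's start with what the viroid meets inside the plant. DCL4 makes 21-nucleotide small RNAs, but it shares double-stranded substrates with DCL2 and DCL3, which make 22- and 24-nucleotide products. When we reduce DCL4, we hand more substrate to those enzymes. The 22-nucleotide RNAs are particularly good at triggering amplified silencing, and DCL3 works in the nucleus, where this viroid replicates. Losing one antiviral enzyme can therefore leave a more effective defence in charge.

Before accepting that, we should ask whether the hairpin's own small RNAs could attack the viroid by chance. Comparing 350 nucleotides with a roughly 360-nucleotide viroid in both orientations gives about 250,000 alignments. There are about a billion possible 15-mers, so the chance of even one perfect 15-base match is roughly one in several thousand. Imperfect matches are more common, but plant silencing needs extensive pairing, and the tightly folded viroid is a poor target. A threefold reduction by this route is very unlikely, and a quick sequence alignment would check it.

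We might also wonder whether DCL4 directly assists replication or movement. The northern can't exclude that, but it requires an additional function for the enzyme, whereas competition among Dicers follows from their known activities.

So our best explanation is that the reduction is real, and that DCL4 normally shields the viroid from more damaging processing by DCL2, probably together with DCL3. Next we should combine the DCL4 knockdown with DCL2 knockdown, DCL3 knockdown and both, including the corresponding lines with DCL4 intact and confirming each knockdown. We would measure viroid and its small RNAs in the same leaves. We expect a shift from 21 towards 22 and 24 nucleotides when DCL4 falls, and viroid recovering to wild-type levels or above when the responsible Dicers are also removed. If the DCL4 effect persists without them, a direct supporting role becomes more likely.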